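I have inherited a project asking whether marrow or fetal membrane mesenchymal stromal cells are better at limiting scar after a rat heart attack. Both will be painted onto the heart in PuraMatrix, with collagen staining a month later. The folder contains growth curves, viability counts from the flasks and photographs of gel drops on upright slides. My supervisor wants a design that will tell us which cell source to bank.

Scar size can only rank these sources if both arrive alive and stay put. Otherwise I could call two useful cell types equally useless.

The tempting precaution, titrating the acidic peptide to pH 7 with NaOH, invites exactly that error. It produces clumps and raises cell death. Breaking them up by sonication restores viability, but the milky product is largely lost from a beating heart in an hour. It still passes a slide test, so those photographs cannot reassure me.

I'll specify unneutralized peptide at 1.0% in every arm, including a gel-only control. Per heart, that means 32 µL of sonicated 2.5% stock plus 8 µL of 50% sucrose, mixed just before application with a million cells in 40 µL of Hanks' balanced salt solution. The resulting pH of 4–5 should be tolerable for an hour, and I won't assume longer.

For each source, I'll first compare dead-cell staining with saline at 10 and 60 minutes and check labeled cells on the heart an hour after closure. If delivery matches, a difference in scar can inform what we bank.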